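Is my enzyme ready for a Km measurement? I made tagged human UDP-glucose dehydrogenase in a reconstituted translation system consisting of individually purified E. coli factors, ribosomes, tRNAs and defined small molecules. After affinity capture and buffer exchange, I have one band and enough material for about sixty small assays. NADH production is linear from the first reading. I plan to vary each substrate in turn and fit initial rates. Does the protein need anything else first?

You can go ahead as planned. Extra treatment is needed when this enzyme is expressed in living E. coli, where it picks up the metabolite UDP-4-keto-xylose. That inhibitor stays bound through routine purification, causes a lag and raises apparent Km values, so such preparations need an alkaline borate wash on the affinity column.

Your protein was made from purified components in a defined mixture. It never met the bacterial metabolite pool, so there is no source of that ligand. Your linear traces agree with this, and further washing would only risk scarce material.

Hold one substrate near saturation and vary the other from well below to well above its Km, using a short pilot series to find the range. Follow 340 nm at fixed pH and temperature, subtract a blank without enzyme, and take slopes before 10% of the limiting substrate is consumed. Check that the rate scales with enzyme concentration. Fit by nonlinear regression, allowing a Hill coefficient for NAD+, since mild negative cooperativity is a property of the enzyme itself.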